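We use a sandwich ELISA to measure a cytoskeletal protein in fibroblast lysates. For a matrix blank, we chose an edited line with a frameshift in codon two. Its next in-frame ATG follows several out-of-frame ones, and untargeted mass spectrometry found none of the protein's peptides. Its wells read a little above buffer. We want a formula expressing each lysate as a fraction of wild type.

Run an independent, verified null lacking the transcript on the same plate. Early frameshifts can still yield protein, probably through downstream initiation, despite intervening ATGs and undetected peptides.

With equal loading and linear response, the null reads background N, wild type reads W = N + S, and the mutant reads M = N + fS, where S is the normal specific signal. The residual fraction is therefore f = (M − N)/(W − N). Sparse evidence puts f as high as roughly 0.1, so measure yours. Blanking on M removes fS from every sample. For any reading X, use (X − N)/(W − N).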